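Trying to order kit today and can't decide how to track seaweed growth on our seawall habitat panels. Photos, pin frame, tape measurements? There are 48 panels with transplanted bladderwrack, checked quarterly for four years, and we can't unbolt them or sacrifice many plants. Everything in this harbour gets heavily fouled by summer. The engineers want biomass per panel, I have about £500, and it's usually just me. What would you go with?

I'd use tape measurements and frond counts, converted to biomass with your own calibration. Skip maximum girth, because summer fouling inflates it.

- At each visit, count the plants on every panel and record length and frond number for about five tagged ones across the size range. Multiply their mean estimated mass by the count, treating recruits separately. At ten minutes a panel, allow three or four tides.
- Calibrate on 40 to 50 wild plants from the harbour or donor shore, cleaned, blotted and weighed, fitting log mass against log length and log frond number. Do this in summer and winter, and check it yearly against a few transplants. Dry a subset at 60°C if the engineers want dry mass.
- Photograph each panel with a scale and score fouling from 0 to 4.

If mussels bind the fronds, don't pull them apart to count, as they can break. Length with girth 2 to 3 cm above the holdfast is a possible fallback that avoids the tangle. It's a knotted wrack method and may not suit bladderwrack, so test it in your calibration first.

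Budget roughly £100 for a 0.1 g balance and check weight, £80 for rulers, tags and waterproof sheets, and £70 for a phone case and homemade photo frame. Spend the rest on replacements and a lifejacket if you lack one. Dictating readings helps when working alone.

Photos alone are better if cover will do, while a pin frame suits plants too dense to separate, though it is awkward on a wall. Ask the engineers whether they want biomass for loading, because then you should also weigh calibration plants before cleaning.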